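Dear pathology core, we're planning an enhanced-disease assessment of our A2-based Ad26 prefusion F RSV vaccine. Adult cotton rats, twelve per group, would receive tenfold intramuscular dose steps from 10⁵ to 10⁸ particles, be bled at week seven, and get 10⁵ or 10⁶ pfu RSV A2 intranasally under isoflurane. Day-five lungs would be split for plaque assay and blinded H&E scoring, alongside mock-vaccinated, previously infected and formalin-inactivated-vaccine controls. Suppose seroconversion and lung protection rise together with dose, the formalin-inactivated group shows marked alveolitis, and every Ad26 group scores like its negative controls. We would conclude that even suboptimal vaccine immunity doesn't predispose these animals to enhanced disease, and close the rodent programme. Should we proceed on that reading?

Let's start with what enhanced disease needs: an animal primed by the vaccine, and enough challenge virus in its lungs to provoke a harmful recall response. We need to know whether the experiment could show that pathology, and whether any Ad26 animals were in a position to develop it.

Could day five be the wrong time, or H&E too insensitive? Marked alveolitis in the formalin-inactivated group largely answers both. Cell-culture proteins shared between that vaccine and the challenge stock can contribute to its lesions, but that wouldn't explain away clean Ad26 lungs. The mock-vaccinated and previously infected groups also give us sensible baselines for ordinary infection and recall.

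The harder question is whether a low dose really gives suboptimal immunity. We are challenging with the strain the vaccine was built from, and cotton rat lungs are fairly easy to protect, so even a modest response may suppress A2 almost completely. Across tenfold steps, animals could jump from unprimed and infected to seropositive and protected. A middle group containing both kinds would look partly protected on average, although neither kind tests our concern. Seroconversion and protection rising together fits that pattern just as well as it fits true partial immunity. The higher challenge dose helps, but doesn't guarantee breakthrough, and seronegative animals can't simply be assumed to have primed T cells.

I wouldn't close the programme on that reading yet. I'm fairly confident the risk of false reassurance is real, though nothing here suggests the vaccine is harmful. First, we should pair each animal's week-seven titre with its lung virus and pathology, looking for a reasonable number with both a vaccine response and substantial replication. If those animals exist and score like the negative controls, the conclusion is supported for this model. If they are scarce, we should add one low-dose cohort challenged with an RSV B strain, with matching controls, to make breakthrough in primed animals more likely.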